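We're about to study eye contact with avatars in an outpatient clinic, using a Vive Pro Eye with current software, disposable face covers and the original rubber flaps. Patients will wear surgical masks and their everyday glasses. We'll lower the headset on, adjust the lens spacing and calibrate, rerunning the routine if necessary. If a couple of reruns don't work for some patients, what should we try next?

All your retries leave the hardware sitting exactly as it landed. When putting on a device can itself bend something across its optics, or seal in damp air, repeating the software step just meets the same obstacle again. The consistency makes the person seem impossible to measure.

With your patients, the frames may have moved the flaps, and masks probably add fog by directing breath upward. You would risk excluding people whose eyes the tracker could follow.

So take the headset off next. Glasses tend to fold those bottom flaps onto the lenses, where they cover the infrared illuminators. This is a probable cause of failure even if the patient reports an unobstructed scene. Look for mist too, and let the headset warm until both it and the glasses remain clear with the mask on. Then fold the flaps down, ease it over the frames, check that they haven't sprung back, and recalibrate. This generally works, so do it from the first fitting onward. If it doesn't, try the patient's own contact lenses. Finally, validate each eye at the avatar's position and distance, since gaze through glasses stays less accurate and precise, and you need to tell eyes from mouth.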